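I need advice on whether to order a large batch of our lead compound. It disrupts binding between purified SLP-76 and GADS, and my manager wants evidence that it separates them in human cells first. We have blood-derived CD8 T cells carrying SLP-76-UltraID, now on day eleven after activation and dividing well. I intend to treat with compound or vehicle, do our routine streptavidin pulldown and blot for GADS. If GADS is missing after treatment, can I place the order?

You can trust a missing band only once the vehicle sample labels convincingly. If your routine means ten minutes with 50 µM biotin, cells like yours may yield no tagged GADS whatever the compound does.

First establish a signal using 500 µM biotin, from a water-based stock, for 16 hours at 37°C. Add it straight to complete medium, and skip any biotin starvation, which can itself inflame or stress T cells. Rinse away the excess before lysis so that the beads can bind.

Alongside, try 2 hours, and try 50 µM at both durations, because experience across baits is scant. You need GADS recovery above GFP-UltraID, untransduced and no-extra-biotin controls of the same activation state. Pick the gentlest setting that achieves this and leaves survival, CD69 and cytokine release alone. Two hours is preferable if your compound acts briefly.

Then add the compound before the biotin and keep it present, since proteins tagged earlier stay tagged. Place the order if captured GADS repeatedly falls while input GADS and the bait's self-labeling remain steady.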